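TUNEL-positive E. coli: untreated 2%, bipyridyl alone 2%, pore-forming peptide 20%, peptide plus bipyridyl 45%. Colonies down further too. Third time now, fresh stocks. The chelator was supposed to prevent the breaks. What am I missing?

Probably nothing technical. Bipyridyl that is harmless alone can increase the radical signal, DNA breaks and killing caused by a membrane-active agent, so you can't assume it suppressed Fenton chemistry here. It protects against other such agents, so check yours: measure hydroxyphenyl fluorescein (HPF) signal and colonies at 0, 250 and 500 µM bipyridyl, with and without peptide, including no-dye controls. Unless the signal falls, the test is inconclusive about radicals.

Your falling counts argue against a mere staining artefact, but TUNEL labels free DNA ends whatever made them, including nucleases in dying cells. One untested explanation is that the peptide leaves iron reactive but unavailable to the cell, and chelation worsens the shortage.

The next possibility is that the added solvent, or the lipophilic bipyridyl itself, helps disrupt the membrane. Match the vehicle in every tube and keep it below about 0.5%. Less likely, bipyridyl is carrying trace copper into cells, where it can be toxic and redox active.

I'd run one experiment with peptide plus each of the following: vehicle, bipyridyl, bipyridyl premixed with ferrous iron at three to one, and the non-chelating isomer 4,4′-bipyridyl. Include each additive alone. If iron abolishes the enhancement and the isomer does nothing, chelation is responsible. If the isomer also enhances killing, suspect a direct membrane effect. Should you want to test copper, see whether bathocuproine disulfonate removes the enhancement.

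Sample at about 5, 15, 30 and 60 minutes for colonies, TUNEL and propidium iodide uptake, the last on unfixed cells. Breaks appearing after permeabilisation and loss of viability are probably a consequence of death. It is also worth raising the peptide dose alone until it matches the combination's kill. If that gives about 45% too, TUNEL may simply be tracking killing.

For the ROS question itself, compare killing, TUNEL and HPF with and without oxygen, using no chelator, anaerobic starters and oxygen-purged medium. Whatever killing and breaks persist don't require ROS. Deferoxamine is another option, but it must lower HPF in peptide-treated cells, since protection against about 2 mM peroxide doesn't validate it for your peptide. Either way, report the potentiation as a finding.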